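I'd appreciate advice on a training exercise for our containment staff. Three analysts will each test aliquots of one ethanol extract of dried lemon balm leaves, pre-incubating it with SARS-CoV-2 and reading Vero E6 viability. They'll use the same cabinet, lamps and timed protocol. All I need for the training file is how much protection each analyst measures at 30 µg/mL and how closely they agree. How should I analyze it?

Use ordinary control-normalized protection and compare the analysts directly.

Leaf extracts need more thought when the aim is to discover a new active compound, since a little pheophorbide A from degraded chlorophyll can be the whole explanation for a hit. Experience with it differs from lab to lab, so someone choosing leads should test it in their own system. Your analysts are measuring the same material under the same conditions, and their numbers answer your question whatever is doing the protecting.

Have each person complete three independent runs, with replicate sample wells, solvent-matched cell and virus controls, and the usual virus-free extract wells for toxicity and signal interference. For each plate, calculate 100 × (sample − virus control) / (cell control − virus control).

Average the wells within each run, then give each analyst's mean and standard deviation across runs. Report the differences between analysts with confidence intervals, judge them against an agreement limit chosen beforehand, and put those figures in the training file with the protocol.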